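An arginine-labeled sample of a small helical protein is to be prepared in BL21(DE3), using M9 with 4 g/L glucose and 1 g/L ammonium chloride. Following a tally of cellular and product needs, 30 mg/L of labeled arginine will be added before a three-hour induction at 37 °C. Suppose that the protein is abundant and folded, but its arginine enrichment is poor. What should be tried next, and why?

Model answer: The amount of precursor was set by what ends up in protein, although the cells have an independent route to it. A tally of this sort leaves out competing uses and takes feedback shutdown for granted. When it falls short, internal synthesis keeps the yield up, and only the labeling suffers.

Abundant but poorly enriched protein fits that picture, with glucose and ammonium furnishing the unlabeled arginine. It would be premature to blame the stock or decide that an auxotroph is essential. A cautious increase to 40 mg/L could also disappoint and seem to confirm either mistake.

The next step is a much larger dose. In this host, incorporation can trace a sigmoid that stays low until about 40 mg/L and exceeds 85% at 80–120 mg/L. Diversion into other pathways is a plausible but unproven cause, and other groups have had mixed results, so the response should be checked locally. Grow small cultures at 40, 60, 80, 120 and 160 mg/L of free arginine, adding it at OD600 0.6 and inducing after 30 minutes. Measure enrichment, fit the curve, and adopt the lowest dose on the plateau. If that is too costly at full scale, shrink the culture and keep the concentration.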